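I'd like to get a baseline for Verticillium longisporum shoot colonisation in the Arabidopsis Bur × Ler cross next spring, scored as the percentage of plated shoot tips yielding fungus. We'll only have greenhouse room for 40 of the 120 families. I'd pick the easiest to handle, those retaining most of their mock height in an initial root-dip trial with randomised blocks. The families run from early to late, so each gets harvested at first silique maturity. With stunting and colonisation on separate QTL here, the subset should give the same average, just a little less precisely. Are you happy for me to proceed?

Your 40 families would be chosen by their response to the same pathogen whose spread you want to measure. That preserves the average only if height retention is unrelated to colonisation across families. Randomised blocks protect the ranking from bench effects, and scoring a fresh planting keeps chance errors in the first trial out of the second. Neither removes an inherited association between the traits.

Separate QTL suggest independence when the loci are unlinked and nothing else that segregates affects both measurements. Here the families also run from early to late, and mapped QTL rarely explain all the variation. Height relative to mock is a fair measure of tolerance among plants that elongate at about the same time. In your cross, an early family may finish much of its stem growth before the infection takes hold, while a late one elongates with disease well established. Choosing the least stunted could therefore amount partly to choosing the earliest. Development can also affect colonisation, since the spread of V. longisporum into the shoot tends to accompany flowering, and rapidly and slowly developing hosts may restrict it differently.

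Harvesting at first silique maturity sensibly avoids comparing shoots at different stages. It does not give them equal time since inoculation or erase inherited differences in development, and it cannot restore late families that were left out. I can't tell from these facts how large the bias would be, or be sure of its direction. It is nevertheless a risk of shifting the mean itself, which extra plants or plated tips would not correct, and easier handling is a small return for that.

I would proceed with a different selection. Rank all 120 families by flowering time, using whatever records you have, divide them into ten groups of twelve, and draw four at random from each, keeping any badly stunted ones that come up. With your planned harvest stage, the mean of those 40 families will then estimate the whole cross, using the same greenhouse space.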